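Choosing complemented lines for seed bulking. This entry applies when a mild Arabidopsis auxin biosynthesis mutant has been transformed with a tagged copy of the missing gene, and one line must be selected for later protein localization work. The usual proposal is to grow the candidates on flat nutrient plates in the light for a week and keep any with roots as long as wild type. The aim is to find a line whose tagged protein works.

1. Sow the untransformed mutant, wild type and wei8-1 beside the candidates. Mild mutants can have nearly normal root length on flat, lit plates, so a useless construct can pass the usual test.

2. Use 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 10 g/L agar, pH 6.0. Stratify for three days at 4 °C and give two hours of light to start germination.

3. Keep the plates vertical for three dark days at 22 °C, then four days in continuous light. This strongly impairs gravitropism and causes meristem degeneration in wei8-1 while sparing wild type, and it may expose other mild mutants too.

4. Divide each root's downward base-to-tip distance by its length, and count degenerated meristems after propidium iodide staining. These scores capture the defects that need correcting.

5. Check the controls, since rescue is meaningless without a visible defect. Verify the wei8-1 stock if it resembles wild type, and use another assay if only your untransformed mutant does.

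6. When the controls separate, bulk a line that matches wild type on both scores.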